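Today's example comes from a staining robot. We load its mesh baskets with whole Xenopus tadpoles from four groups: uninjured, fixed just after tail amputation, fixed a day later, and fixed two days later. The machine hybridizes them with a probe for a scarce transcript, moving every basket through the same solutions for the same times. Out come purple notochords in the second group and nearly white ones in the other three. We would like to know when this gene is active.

Before you answer, think about how the probe gets in. The notochord admits reagents poorly. A blade opens it, and within a day wound epithelium closes it again. A gene that never changed could therefore give you exactly these baskets. The robot's consistency is no protection, because the difference lies in the specimens.

So write your program for the healed tails, the ones that are hard to get into.

First, give the one-day and two-day baskets 15 minutes of proteinase K. Try this on spare healed tails, beginning at 10 µg/mL and room temperature, and adjust concentration and temperature until the notochord stains while the wound epithelium and blastema survive. Second, set every wash in PBS with 0.2% Tween to 10 minutes. Third, transfer the specimens to BM Purple with levamisole for about 24 hours. Please don't stop because the fresh stumps look beautiful. A white notochord after a few hours settles nothing. Do stop earlier if matched sense controls darken.

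Fresh stumps are your positive control. Keep some on the old program and put others through the long one, where they may saturate.

Will a clean sense control prove that the probe got in? No, it only reports background and trapping. To test entry, fix uninjured tadpoles and then cut their tails. Antisense-specific color in that opened notochord comes from RNA that preceded any wound. Confirm any rise or fall with a reporter line or by hybridizing on sections. Slicing an already stained specimen is too late. Quantitative RT-PCR can check the overall trend, though a stump contains many tissues.

These times rest on one laboratory's qualitative experience with two related, weak genes, and we don't know which of the three changes matters most. An abundant transcript may need less development. Access may also remain unequal, so never read darker purple on one day as more RNA.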